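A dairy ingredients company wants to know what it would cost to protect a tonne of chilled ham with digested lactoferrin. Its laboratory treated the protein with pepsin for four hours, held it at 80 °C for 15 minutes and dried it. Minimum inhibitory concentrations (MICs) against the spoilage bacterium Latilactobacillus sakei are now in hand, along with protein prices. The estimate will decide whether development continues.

Estimated cost scales with MIC, which reflects both digestion and subsequent handling. If heating leaves a fraction f of the potency, then heated MIC = unheated MIC / f, inflating cost by 1/f. Lactoferricin tolerates heat, but other components may supply the activity, so 1/f can reach roughly twenty.

Evidence for that size is narrow, so measure it. Split fresh digests, heating one half and stopping the other with NaOH to pH 8.0. Match pH and salt, then calculate 1/f = heated MIC / unheated MIC. Cost the unheated preparation, confirming its dose in ham, including any cooking after addition.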